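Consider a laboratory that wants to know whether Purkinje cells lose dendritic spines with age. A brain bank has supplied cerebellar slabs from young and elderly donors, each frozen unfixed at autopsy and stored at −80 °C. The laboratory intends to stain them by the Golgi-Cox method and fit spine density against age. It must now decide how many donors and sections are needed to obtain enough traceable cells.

Any such estimate depends on staining temperature. Thawed, unfixed brain digests itself when warm, probably before the stain penetrates, so the usual room-temperature incubation may reveal only a quarter as many neurons, and decay can masquerade as spine loss. Impregnate 3 mm pieces in chilled solution, in a dark ice-water bath, for 30 days, renewing the solution on days 1, 8, 15, 22 and 28. Accept somewhat shorter visible dendrites in exchange for many more neurons and spines. The evidence is limited, so base sample sizes on your own cold-stained pilot pieces.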